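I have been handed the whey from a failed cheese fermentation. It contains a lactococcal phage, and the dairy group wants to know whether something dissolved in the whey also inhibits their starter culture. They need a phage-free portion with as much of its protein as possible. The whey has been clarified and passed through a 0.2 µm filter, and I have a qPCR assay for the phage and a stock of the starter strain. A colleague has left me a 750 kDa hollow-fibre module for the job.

Above all, I must test whether the liquid that passes the membrane still infects the starter, and let that decide which module I use. Comparing phage size with pore size will not settle it, because cutoffs are nominal and pores vary. The oyster herpesvirus OsHV-1 looks too large for 750 kDa fibres, yet about 5% can pass, enough to kill injected susceptible oysters about as well as the full inoculum. A similar leak here would make me mistake phage for a dissolved inhibitor.

1. I will take 500 kDa as my first candidate, since tighter membranes will probably cost me protein. That choice rests on thin evidence from the oyster virus, so this smaller phage needs its own calibration.
2. I will run about 10 ml through 750, 500 and 300 kDa modules, concentrating tenfold each time and sending the permeate onward. I will save a sample at each stage.
3. I will restore each fraction to the starting volume with phage-free buffer so that concentrations are comparable.
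4. From qPCR, I will calculate log reduction as log10(feed concentration/permeate concentration). The more useful number is the dose per culture, which is concentration multiplied by the volume added.
5. I will count SYBR Gold-stained particles on 0.02 µm filters by epifluorescence. Counts of the same order as genome copies would argue against free DNA, although unrelated phages also stain.
6. I will expose the starter to each fraction, the feed and buffer alone. I will score plaques as well as growth, since an inhibitor could also suppress growth. Any qPCR-positive permeate counts as infectious until tested, and if plaques appear I will refilter or lower the cutoff.

Finally, I will repeat the assay on whey filtered directly through the chosen module, because a downstream membrane receives an already depleted feed. I will report a negative result as no infectivity detected.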